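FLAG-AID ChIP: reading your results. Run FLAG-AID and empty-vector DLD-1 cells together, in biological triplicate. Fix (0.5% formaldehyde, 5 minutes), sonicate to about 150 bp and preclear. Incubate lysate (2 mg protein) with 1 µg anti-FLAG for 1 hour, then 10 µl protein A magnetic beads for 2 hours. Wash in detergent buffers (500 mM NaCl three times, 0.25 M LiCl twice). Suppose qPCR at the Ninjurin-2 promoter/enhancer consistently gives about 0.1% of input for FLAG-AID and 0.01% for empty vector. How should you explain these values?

Your key comparison is between lysates that met the same antibody, beads and washes and differed in whether they contained FLAG-AID. DNA can stick directly to beads, but it would do so in both, so that contribution is already within the 0.01% empty-vector value, along with antibody cross-reactivity. To explain your signal, sticking would have to be consistently ten times greater in the FLAG-AID samples. With matched lysate, preclearing and stringent salt and LiCl washes, that is unlikely.

You might also wonder whether 0.1% is too little to be real. Brief, mild fixation captures only a fraction of contacts, and AID is largely cytoplasmic and visits chromatin transiently, so that recovery is reasonable. It should not be read as the fraction of alleles occupied.

I would explain the values as roughly tenfold FLAG-AID-dependent enrichment, showing that the expressed protein associates with chromatin at the Ninjurin-2 promoter/enhancer, with 0.01% representing assay background. The association could be direct or through partner proteins, and it does not itself show deamination. If you also want to claim preference for this site, run distal and unrelated active-promoter amplicons on the same DNA.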